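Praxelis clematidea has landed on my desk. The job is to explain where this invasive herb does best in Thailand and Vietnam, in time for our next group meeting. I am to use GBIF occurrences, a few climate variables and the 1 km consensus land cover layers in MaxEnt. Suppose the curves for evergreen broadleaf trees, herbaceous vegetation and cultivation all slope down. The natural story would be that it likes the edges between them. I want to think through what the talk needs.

Three downward slopes would be unsurprising. For invasive herbs and shrubs in Southeast Asia, suitability mostly drops as influential class scores climb, even when the classes are very different. Many of the best sites lie where no class scores high. This is known from looking over curves and maps and has not been backed by a statistical test, but it is reason enough not to tell the edge story from slopes.

The trouble is what a score means. It combines cover with agreement among source maps, so a low forest score could be sparse forest or disputed forest.

I will start with the marginal curves of classes above 5% permutation importance and record whether the contrasting ones all decline. Next I will exclude open water and calculate, pixel by pixel, the maximum across the class layers. The main job is then to lay that map beside suitability and look for suitable areas with a low maximum. It takes no new data, and I will judge it by eye because there is no set cutoff.

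If they coincide, I must not swing to saying the land cover is wrong. Both maps are made from the same layers. Perhaps the model follows classification uncertainty. Or perhaps Praxelis really lives, or mostly gets collected, in disturbed patchworks where the source maps also disagree. In that case, throwing out land cover could cost me real habitat information.

Should the group need a decision on keeping the layers, I will look at a sample of low-maximum presence sites in finer imagery. Patchworks would fit either preference or collecting bias. Uniform cover would point to classification problems, and my first thing to try would be quantitative measures of vegetation structure or function instead.

The central slide will show the two maps together. I expect plenty of suitable sites at low maxima, and if they concentrate there, its caption will say that suitability is high where cover is uncertain or mixed, with no claim about edges.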